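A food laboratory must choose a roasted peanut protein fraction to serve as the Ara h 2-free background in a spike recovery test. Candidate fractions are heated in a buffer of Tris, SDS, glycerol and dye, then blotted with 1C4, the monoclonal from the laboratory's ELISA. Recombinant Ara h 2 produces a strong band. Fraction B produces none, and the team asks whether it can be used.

**What could a quick approval get wrong?** It could label an allergen-containing fraction as blank and distort the recoveries, because 1C4 can miss unreduced Ara h 2 from roasted peanuts entirely.

**Why are the control and ELISA insufficient?** Recombinant protein reacts even unreduced. Neither ELISA binding nor a disulfide-rich fold establishes suitable blot conditions.

**What should decide the choice?** Reblot after heating with 75 mM DTT at 95 °C for 10 minutes, including known natural Ara h 2. Bands near 16–18 kDa disqualify B. A negative counts only if the natural control appears.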